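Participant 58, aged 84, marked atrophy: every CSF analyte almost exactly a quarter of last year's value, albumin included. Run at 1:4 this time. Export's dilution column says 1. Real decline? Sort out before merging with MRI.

This is almost certainly an unapplied dilution factor. The sample was run at 1:4, the export says 1, and everything is down fourfold. Atrophy wouldn't lower every analyte by the same factor, particularly albumin, which comes from blood.

Before merging:

- Confirm on the bench sheet that 1:4 meant one part sample in four total, and that it covered every assay, since albumin is often run separately. One part plus four of diluent would need a factor of five.
- Compare the export with the concentrations read directly from the standard curve. If they match, no correction has been applied.
- Check that the diluted readings were above the lower limit of quantification, because multiplying won't rescue those that weren't.
- Enter the factor of 4 and re-export, or multiply once in your script. Keep the raw file and log the change so nobody corrects it twice.
- Recalculate the albumin quotient and other derived values, and check the rest of the run for the same omission.

The corrected values should land close to last year's, and you can then merge them with a dilution flag. If the records are unclear or a reading was out of range, rerun a spare aliquot at the usual dilution, ideally beside last year's sample. Leave the affected values missing until then, and go ahead with everyone else.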